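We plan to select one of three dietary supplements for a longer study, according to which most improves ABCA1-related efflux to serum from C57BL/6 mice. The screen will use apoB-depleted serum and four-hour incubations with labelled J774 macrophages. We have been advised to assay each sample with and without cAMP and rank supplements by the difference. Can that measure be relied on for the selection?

Yes, it is the usual ABCA1 proxy, and it exposes differences in the cAMP response that similar totals conceal. It could understate the transporter's role if untreated cells already have substantial ABCA1 activity. We expect increments of two percentage points or less, at most about a fifth of total efflux, so pilot variation will set well and animal numbers to resolve a fraction of a point. Every serum will be run both ways, and its blank-corrected difference reported with both totals. With mice as replicates and negative values retained, we will advance the supplement that most raises the increment over control.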